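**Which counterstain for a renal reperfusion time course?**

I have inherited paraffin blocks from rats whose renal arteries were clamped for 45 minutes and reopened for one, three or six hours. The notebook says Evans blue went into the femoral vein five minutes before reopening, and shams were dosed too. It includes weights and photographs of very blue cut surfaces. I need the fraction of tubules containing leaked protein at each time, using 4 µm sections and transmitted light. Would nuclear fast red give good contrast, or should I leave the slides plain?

Neither choice will give you a trustworthy count. Dye that has leaked can color a whole kidney and still be undetectable in a thin paraffin section, counterstained or plain. The vessels stay blue, which makes the slide look as though it worked. You need to detect the albumin itself with an antibody.

Begin with the notebook. Blue parenchyma indicates gross leak, whereas shams should have blue vessels in pale cortex. Work out 100 × kidney weight / body weight. Expect roughly 0.3% in a normal rat, rising by something like a fifth to a third over the first few hours.

Next, cut sections in adjacent pairs. Dewax both, and take one through retrieval and a peroxidase quench. Leave it overnight at 4 °C in rabbit monoclonal anti-albumin, diluted 1:1000 in 10% goat serum. Give it 50 minutes in peroxidase-linked secondary at 1:400, five minutes in DAB and one in hematoxylin. Tune retrieval and dilution until sham signal is faint and restricted to vessels and tiny droplets. Trapped red cells and heme casts can turn brown without antibody, so add no-primary and DAB-only slides from injured blocks.

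Now count tubules with brown lumens or diffuse brown cytoplasm, disregarding blood and reabsorption droplets. Give percentages by zone and time, and check them against the photographs and weights. The corticomedullary boundary may be almost entirely positive by your first harvest.

Mount the partner section plain to trace blood. Blue red cells came in during reperfusion, while undyed ones were there beforehand. Swollen vessels crammed with blue cells point to trapping. Undyed glomeruli and capillaries point to absent reflow and cannot vouch for an intact barrier.

The dye's invisibility is not extensively documented, but your pairs let you check it. Also, staining locates albumin at harvest without revealing when it arrived or which capillaries it crossed.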